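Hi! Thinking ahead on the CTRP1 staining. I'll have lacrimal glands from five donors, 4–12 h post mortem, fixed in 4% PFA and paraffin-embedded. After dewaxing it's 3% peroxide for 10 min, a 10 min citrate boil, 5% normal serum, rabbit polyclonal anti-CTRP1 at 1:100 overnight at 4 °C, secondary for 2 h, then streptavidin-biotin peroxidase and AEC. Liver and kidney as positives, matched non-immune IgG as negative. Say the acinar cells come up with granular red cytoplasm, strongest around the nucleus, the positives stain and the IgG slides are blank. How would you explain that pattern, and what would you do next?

CTRP1 is a secreted protein, so it passes through the rough ER and Golgi near the nucleus before entering vesicles. Could rabbit antibody simply be sticking to those compartments? Matched non-immune IgG should then stick too, and your blank slides argue against that, as well as against endogenous biotin or peroxidase. With liver and kidney also staining, I'd read the pattern as acinar cells making CTRP1 and packaging it for secretion, possibly into tears.

Next, I'd score all five donors, run RT-PCR on gland tissue to confirm local synthesis, and blot gland lysate for a band of the expected size. Then I'd test tear fluid by ELISA to look for secretion.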